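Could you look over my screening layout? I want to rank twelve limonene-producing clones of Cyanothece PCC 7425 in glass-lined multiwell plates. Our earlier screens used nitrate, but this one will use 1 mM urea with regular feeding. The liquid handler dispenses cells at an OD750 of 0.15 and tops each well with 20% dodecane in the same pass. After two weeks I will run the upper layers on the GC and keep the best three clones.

Split the dispensing into two passes, with dodecane following the cells about 72 hours later. Although this strain tolerates it on nitrate, it inhibits sparse urea cultures, and the lost growth costs more limonene than those first days of trapping collect.

Evidence for that interval is thin, so pilot one clone first. On each medium, at matched nitrogen, give triplicate wells immediate, delayed or no solvent. Express growth as a fraction of the corresponding solvent-free wells. Then screen using whichever schedule recovers the most total limonene per culture volume.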